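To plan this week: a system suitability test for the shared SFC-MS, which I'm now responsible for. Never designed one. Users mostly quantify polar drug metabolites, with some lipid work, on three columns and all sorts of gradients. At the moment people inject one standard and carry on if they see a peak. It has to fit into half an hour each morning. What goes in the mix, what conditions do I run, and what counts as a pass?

I'll run one fixed test on the most-used polar column, so results are comparable from day to day. The mix will be caffeine as an early marker, theophylline and theobromine for resolution, uridine for polar retention, amitriptyline for basic tailing and a typical glucuronide. I'll start near 100 ng/mL in acetonitrile with a little methanol, adjust to mid-range signals and freeze single-use aliquots.

For a 100 × 3 mm column, I'll inject 1 µL at 1.5 mL/min, 40 °C and 120 bar, with 0.3 mL/min methanol make-up. The gradient will be 5 to 50% methanol containing 20 mM ammonium formate and 2% water, over 2.5 minutes in a four-minute cycle. Eight minutes of equilibration, a blank, three replicates and another blank take 28 minutes.

A provisional pass is retention within 0.05 minutes of reference, area RSD below 10%, response within 30%, resolution above 1.5, tailing below 2, carryover below 0.5% and pressure within 10%. If only the early areas scatter during setup, the spray may be pulsing in the CO2-rich mobile phase, so I'll try starting nearer 10%, provided caffeine clears the front and resolution holds. After twenty runs, I'll set warning and action limits at two and three standard deviations.

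A failure gets one repeat with a fresh aliquot, then comes to me. Anyone changing column runs their own QC, with a phosphatidylcholine, ceramide and triglyceride for lipids. I'll record the baseline just after a source clean and test the other two columns weekly.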